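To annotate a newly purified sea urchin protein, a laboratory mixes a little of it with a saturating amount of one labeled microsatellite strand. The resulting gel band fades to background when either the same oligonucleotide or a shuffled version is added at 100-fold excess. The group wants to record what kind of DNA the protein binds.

One would normally write "nonspecific," but that confuses abundance with affinity. Each DNA captures protein in proportion to its concentration divided by its dissociation constant, Kd. Give the probe weight 1. A competitor at x-fold excess with an r-fold higher Kd has weight x/r, so the probe retains about 1/(1 + x/r). With x = 100, even a tenfold preference leaves just 9%.

The complementary strand appears nowhere in this expression and could bind much more tightly. Therefore, titrate protein directly against each strand, the duplex and matched scrambles, and annotate from their apparent Kd ratios.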